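A blank dye test on pooled seawater extracts is easily taken to mean that positively charged surfactants are absent. They may simply be hidden by negatively charged ones, which probably pair with them and exclude the dye. Keeping the extracts separate reduces the interference.

A negative PCR from a sheep's nasal swab can mislead in a similar way. The extract may inhibit amplification so strongly that a mycoplasma carrier is recognised only after tenfold dilution. Both readings depend on what else is in the tube.

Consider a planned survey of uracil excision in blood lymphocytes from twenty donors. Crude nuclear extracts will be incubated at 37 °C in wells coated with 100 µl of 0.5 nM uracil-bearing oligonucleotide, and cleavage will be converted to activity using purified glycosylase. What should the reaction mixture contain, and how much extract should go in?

An unfractionated sample is being judged against a pure reference, so its other constituents can depress the reading while the calibration looks perfect. Much as the surfactant is kept from its dye, the substrate is probably kept from the glycosylase by nuclear proteins that bind DNA. Donors would appear less capable of repair than they are.

Unlike the swab extract, this sample is unlikely to be rescued by dilution. Without competitor, activity in cultured-cell extract is slight even below roughly 0.5 µg per well and increasingly inhibited above that, and lymphocyte extract may well behave similarly. Make up every reaction, standards included, with 100 mM NaCl and 1 µg/ml herring sperm DNA as competitor. Activity in primary blood cell extracts can then stay proportional to protein up to 10 µg. Verify this with a dilution series, and select a load in the proportional range, away from the standard curve's plateau.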